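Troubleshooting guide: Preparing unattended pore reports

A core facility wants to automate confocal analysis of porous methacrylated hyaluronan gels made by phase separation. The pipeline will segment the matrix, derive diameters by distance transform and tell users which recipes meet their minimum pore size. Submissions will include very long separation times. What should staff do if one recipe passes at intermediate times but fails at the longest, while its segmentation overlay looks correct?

Check for matrix islands inside the pores, scrolling through depth to exclude struts. If present, they probably explain the failure. The transform treats each as a wall, and one central speck can halve a diameter despite correct segmentation.

Try relabelling islands completely enclosed in 3D as pore, using mask copies for all submissions, then recalculate. Verify this against manual wall-to-wall measurements, because droplets at stack edges remain. If the two disagree, issue flagged manual estimates. Hold the rejection until affected pores are remeasured, and let it stand if there are no islands.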